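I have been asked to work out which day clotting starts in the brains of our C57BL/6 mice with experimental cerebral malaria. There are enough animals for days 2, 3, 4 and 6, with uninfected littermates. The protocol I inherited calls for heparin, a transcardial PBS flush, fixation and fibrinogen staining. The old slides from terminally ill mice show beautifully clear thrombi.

Those thrombi were wedged tightly enough to survive a flush. The first coagula in this model drift and disappear, so my protocol would probably remove them and put onset days late. Flushed littermates wouldn't alert me. I need to look while blood is still circulating, and the heparin has to go.

I'll inject green fluorescent fibrinogen intravenously, 100 µL at 1.5 mg/mL, 48 and 24 hours before imaging. For day 2, that means starting on infection day. Evans blue (2%, 4 mL/kg intraperitoneally) will show plasma. Through a carefully cooled, thinned skull, I'll take two-photon stacks at four to six spots and 15–45-minute movies, treating littermates likewise.

For each mouse I'll list bright moving clumps, fixed blocks and dark stalled segments separately. If day 2 is positive, I'll go earlier.

Washout is still an inference from little evidence, so I'll flush and stain these brains afterwards to see what remains. My report will give two dates, first coagula in superficial cortex and first deposits surviving perfusion.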